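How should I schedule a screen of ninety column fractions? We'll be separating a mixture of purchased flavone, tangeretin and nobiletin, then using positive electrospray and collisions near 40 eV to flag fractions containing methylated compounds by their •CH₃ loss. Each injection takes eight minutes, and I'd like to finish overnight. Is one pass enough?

That depends on whether the departing piece was present before you energised the molecule. Collisions can rearrange a skeleton and release something that only resembles a substituent. Pyrroloiminoquinone alkaloids apparently do this, losing •CH₃ and CH₄ even when they have no methyl, so their N-methylation has to be assigned from formulas, CH₂-shifted fragments and reference spectra.

For that to mislead you, a methyl-free component would have to mimic the others. But your mixture consists of three well-characterised flavones. Tangeretin and nobiletin carry aromatic methoxy groups, whose loss of methyl radicals is textbook bond cleavage. Plain flavone characteristically splits across its central ring or loses CO.

Use the methyl-loss flag as planned, with one injection per fraction. Ninety take twelve hours, and a routine carryover blank after every ten brings you to just over thirteen.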